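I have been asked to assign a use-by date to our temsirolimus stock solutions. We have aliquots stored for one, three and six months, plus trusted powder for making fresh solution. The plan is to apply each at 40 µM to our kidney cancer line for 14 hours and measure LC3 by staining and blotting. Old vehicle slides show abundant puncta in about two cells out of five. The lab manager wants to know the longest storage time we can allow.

The LC3-II I measure is what remains between production and lysosomal destruction, so its steady level is roughly the formation rate divided by the clearance rate constant. My vehicle slides suggest high basal flux. Active drug could therefore lower the signal by speeding clearance more than formation. If I equated more LC3 with more activity, a dead aliquot could outrank a fresh one, and my date would be meaningless.

First, then, I need the direction from fresh reference at my dose and time, with medium and subconfluent density held constant. I expect a fall, but the evidence comes from one line at a high dose, so I must see it myself.

For the reference and each storage age, I will compare vehicle, drug, 40 µM chloroquine and drug plus chloroquine. I will monitor viability, since the combination can kill cells by 18 hours. I will score at least 200 methanol-fixed cells per condition for the percentage with more than 20 puncta. I will also blot LC3-II against actin and phospho-S6 against total S6, judging phosphorylation without chloroquine, which can partly restore it.

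My limits will come from treated-to-vehicle ratios in at least three independent reference runs. If the reference clears LC3, an aliquot passes when both LC3 readouts fall below vehicle and within that range, chloroquine prevents the fall, and phospho-S6 is lost. Unchanged or increased LC3 then means quarantine and retesting. A run is invalid if the reference fails or chloroquine alone causes no accumulation.

A fall alone might reflect reduced formation or cell loss. To test whether formation increased, I will compare LC3-II with drug plus chloroquine against chloroquine alone, because the punctate percentage saturates.

Finally, a partly degraded stock could pass at a saturating dose. I will run phospho-S6 dilution series and allow storage only as long as aliquots both pass and match fresh potency.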